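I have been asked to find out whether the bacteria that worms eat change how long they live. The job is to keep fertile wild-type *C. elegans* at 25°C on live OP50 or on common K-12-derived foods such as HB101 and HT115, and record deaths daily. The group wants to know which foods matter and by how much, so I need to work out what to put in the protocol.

My first thought is to run logrank, but I need to consider when the worms will die. Under these conditions, HB101 and HT115 lengthen mean life by around 15% relative to OP50. Most of the change in mortality comes before adult day 10, and the curves draw together afterwards. Logrank lets the later deaths dilute or cancel the early difference. I could get a nonsignificant result and wrongly tell everyone that food hardly matters.

The generalized Wilcoxon test suits this pattern. At each death time, it takes observed minus expected deaths in one group and, in the Gehan-Breslow version, weights that difference by the total number still at risk. Early deaths therefore count most.

My most important step is to name Wilcoxon as primary now, before any data exist. If I picked it after looking at the curves, I would owe the group a fresh trial to confirm the finding.

Next, I will run the diets side by side and record each worm's age at death or censoring. I will draw Kaplan-Meier curves and compare each food with OP50 using both tests. Logrank stays in the report because Wilcoxon is less sensitive to late effects.

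For "how much", I need each Kaplan-Meier mean and the age by which three quarters have died. An approximate 95% confidence interval is the difference in means ± 1.96 × √(SE₁² + SE₂²), using the standard errors of the two means. That interval tells me how big the effect could be. I will call foods equivalent only after replication, and only if it excludes every difference we care about.

If someone adds mutants or another temperature, I cannot assume the same timing and will first look at pilot curves from about 70–80 worms per diet. For the present job, Wilcoxon goes into the protocol today as the primary test.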